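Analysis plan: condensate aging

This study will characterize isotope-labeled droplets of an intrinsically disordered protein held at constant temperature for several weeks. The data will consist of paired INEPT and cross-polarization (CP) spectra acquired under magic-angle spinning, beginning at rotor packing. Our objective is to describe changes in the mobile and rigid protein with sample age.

We will fit the signals separately, without forcing INEPT to decay, because faster tumbling may strengthen and sharpen it despite accumulating solid. Initial CP may be nonzero, since solid can form within hours. Sampling will continue after CP plateaus. Before inferring mobile populations, we will divide INEPT areas by exp(−tH/T2H − tC/T2C), where t denotes each nucleus's total transfer delay and T2 its measured transverse relaxation time. Because reports across laboratories are inconsistent, we will check whether any rise in our samples exceeds the roughly 10% session uncertainty and accompanies narrowing.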